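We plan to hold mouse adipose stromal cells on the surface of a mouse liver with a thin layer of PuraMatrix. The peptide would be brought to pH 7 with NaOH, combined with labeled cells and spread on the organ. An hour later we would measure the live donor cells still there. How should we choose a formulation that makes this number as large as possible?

A live cell is counted only if it both survives mixing and stays put, so:

Live cells recovered ≈ cells applied × fraction surviving × fraction retained.

Consider survival first. NaOH-neutralized PuraMatrix increases death of rat fetal membrane mesenchymal stromal cells within ten minutes. Unneutralized gel at 0.8–1.0%, despite its pH of 4–5, matches saline for an hour.

Next consider retention. Neutral gel that is sonicated and centrifuged spares cells at ten minutes, yet nearly vanishes from a beating rat heart within an hour. Acidic gel stays, keeping both fractions high.

The assumed step is that mouse cells and liver behave likewise, so both fractions need checking.

Stock volume equals final volume × target concentration ÷ stock concentration. For 80 µL at 0.8%, combine 26 µL of sonicated, acidic 2.5% stock with 14 µL of 57% (w/v) sucrose. Gently add cells in 40 µL Hanks' balanced salt solution just before application.

Compare dead-cell staining against saline at ten minutes and one hour, or your longest hold if longer. Adopt this acidic mixture if survival matches and labeled cells remain on the living liver after an hour.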